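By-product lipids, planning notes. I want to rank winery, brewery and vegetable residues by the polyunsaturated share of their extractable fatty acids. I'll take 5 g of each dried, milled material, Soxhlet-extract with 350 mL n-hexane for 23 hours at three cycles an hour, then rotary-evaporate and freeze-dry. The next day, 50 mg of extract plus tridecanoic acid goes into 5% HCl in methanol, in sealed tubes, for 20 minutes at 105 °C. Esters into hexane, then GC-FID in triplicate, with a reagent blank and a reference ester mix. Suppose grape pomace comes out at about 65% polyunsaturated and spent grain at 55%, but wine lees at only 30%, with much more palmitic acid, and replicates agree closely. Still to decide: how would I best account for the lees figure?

Let's start with what hexane Soxhlet was built for: oilseeds, where milling exposes droplets of neutral oil. Pomace, with its seeds, fits that well, and spent grain fits reasonably. Lees are largely yeast, mixed with tartrate and fine grape debris. Their lipid sits partly behind tough cell walls and in polar membranes, which hexane extracts poorly, so we will recover a selected fraction. That would matter if we claimed total fatty acids, but we are ranking extractable ones. Nor should the missed yeast membranes hide a rich polyunsaturated pool, because Saccharomyces makes saturated and monounsaturated fatty acids and essentially no polyunsaturated ones.

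Next, could 23 hours in a hot flask have oxidised the lees lipids? Close replicates would not exclude that, so let's size it. If we start with 65 parts polyunsaturated and 35 parts everything else, reaching 30% means cutting the 65 to 15, a loss of roughly three quarters. We are near 69 °C, under solvent vapour that limits oxygen, followed by a short wait and sealed methylation. Lees can carry copper and iron, but little should enter hexane, and the pomace and grain retain high shares through the same treatment. A loss of a few points is plausible, but a loss on that scale is unlikely.

So we would best account for the 30% as a real difference in biological source. Pomace gives us linoleic-rich seed oil, and spent grain gives us linoleic-rich barley lipid. Lees give us yeast lipid formed with little oxygen, which restricts even the yeast's single desaturation step and favours saturated acids such as palmitic. Their polyunsaturated share comes mainly from grape debris and fatty acids taken up from the must. We can keep the ranking of pomace, spent grain and then lees, labelled as hexane-extractable fatty acids.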